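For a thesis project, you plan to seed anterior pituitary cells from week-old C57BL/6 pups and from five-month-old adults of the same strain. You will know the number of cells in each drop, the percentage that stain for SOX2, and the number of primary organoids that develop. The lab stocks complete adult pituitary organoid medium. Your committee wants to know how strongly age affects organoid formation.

Primary yield depends on the medium differently at these two ages.

1. Why is the stocked medium insufficient alone? It lowers pup yield without measurably shifting adult yield, which can conceal a large neonatal advantage.

2. What should you grow? Culture each age in both complete and reduced medium. The latter is supplemented serum-free base plus 200 ng/ml RSPO1, 50 ng/ml EGF, 10 µM SB202190 and 100 ng/ml cholera toxin.

3. What should you present? Give organoids per seeded cell and per seeded SOX2-positive cell for all four groups, and draw your main conclusion from reduced medium.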